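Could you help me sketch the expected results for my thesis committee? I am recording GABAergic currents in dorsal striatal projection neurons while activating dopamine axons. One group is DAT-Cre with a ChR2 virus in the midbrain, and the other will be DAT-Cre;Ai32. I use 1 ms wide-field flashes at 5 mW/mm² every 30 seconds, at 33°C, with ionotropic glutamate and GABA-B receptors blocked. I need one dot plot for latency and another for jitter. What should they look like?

The usual first sketch puts the Ai32 dots higher in both panels, on the reasoning that weaker expression makes responses slow and sloppy. Raise them only in the latency panel. In the jitter panel, draw two low, overlapping clouds.

Your flash is strong enough that axons with less ChR2 can plausibly fire later yet reliably. If each onset moves by the same amount c, the mean moves by c, while SD(L + c) = SD(L).

Use a few pilot cells to set the size of that gap, and keep your stimulation identical across groups. Measure light onset to current onset on unaveraged sweeps, then plot one mean and one SD per cell. Check for drift over the recording, although some amplitude rundown can occur with stable timing. Analyze the panels separately with Mann–Whitney tests and confidence intervals, leaving latencies unpooled.

Describe the prediction as no detectable jitter difference, since the evidence is too limited to exclude a small one. If your Ai32 onsets do scatter, vary light power to see whether stimulation is marginal.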